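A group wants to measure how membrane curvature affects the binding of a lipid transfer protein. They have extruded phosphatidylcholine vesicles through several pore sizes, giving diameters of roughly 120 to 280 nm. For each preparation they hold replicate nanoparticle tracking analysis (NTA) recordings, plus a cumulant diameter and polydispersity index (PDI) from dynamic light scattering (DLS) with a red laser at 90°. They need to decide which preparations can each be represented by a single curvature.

A single curvature requires a narrow spread of diameters, so the decision rests on how width is estimated.

1. A vesicle of diameter d diffuses with D = kT/(3πηd), where η is viscosity. NTA estimates D from a short, noisy track, so sizing each track directly usually broadens the distribution.

2. That noise can be modelled by iterative maximum likelihood. Begin with equal bin probabilities and update them until chi-squared between predicted and observed mean squared displacement histograms changes by less than 1%. Imposing a lognormal tends to narrow the answer, so accept one only if its likelihood is comparable.

3. Because tracks count particles, pᵢ = Nᵢ/ΣNᵢ is a number fraction. The mean is m = Σpᵢdᵢ, and the relative variance is RV = Σpᵢ(dᵢ − m)²/m².

4. DLS responds to intensity. A thin shell's scattering amplitude scales with its area, giving the intensity weight w = d⁴[sin(qd/2)/(qd/2)]², where q is the scattering vector. Multiplying pᵢ by w therefore looks like the fair comparison.

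5. However, w simplifies to (4/q²)d²sin²(qd/2). With these optics it crests near 225 nm and reaches zero near 350 nm, so it can shrink both tails. This probably explains why converted RV typically falls about 40% short of PDI. Conversion also cannot recover undetected vesicles, and the means generally agree no better. A broad preparation could thus pass the 0.1 cutoff and wrongly be assigned one curvature.

6. Consequently, compare the unconverted m and RV with DLS. Expect RV usually within 0.05 of PDI and m up to 20% below the cumulant diameter, or 25–40% below as PDI nears 0.3. Investigate larger gaps with standard beads and a search for aggregates.

7. Assign a nominal curvature of 2/m only where number-weighted RV and PDI both support uniformity across replicates.

The agreement in step 6 is empirical and rests on limited evidence. With other angles or particles, compare both weightings against DLS over several preparations first.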